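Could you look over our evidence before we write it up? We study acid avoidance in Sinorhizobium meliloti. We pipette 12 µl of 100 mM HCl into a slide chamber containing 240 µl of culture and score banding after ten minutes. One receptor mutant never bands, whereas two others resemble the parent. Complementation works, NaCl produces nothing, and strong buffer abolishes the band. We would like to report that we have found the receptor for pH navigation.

Scoring a late band is customary, but it confounds following a gradient with coping in acidified medium. Your addition mixes to nearly 5 mM, enough to shift some broths by roughly two pH units. Your controls implicate the gene and acidity without distinguishing local from chamber-wide effects. The mutant could still flee as well as its parent.

1. Titrate fresh and used medium to find the pH your dose produces.
2. Most importantly, retest with bulk pH unchanged. Feed 25–100 mM HCl from a microinjection needle into 270 µl at approximately 0.4 picoliters per minute, keeping flow too weak to displace cells.
3. Record at least three movies per strain at 30 frames per second, beginning five seconds before insertion and continuing 10–30 seconds. Express nearby swimmer counts relative to baseline. Expect the parent to clear in about ten seconds, while motile, nonchemotactic cells remain.
4. Include double and triple deletions. Your two apparently normal mutants may lack receptors that substitute for one another. Faster escape would suggest a modulator.

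Evidence that banding misleads comes from one species, so let these movies decide for yours.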